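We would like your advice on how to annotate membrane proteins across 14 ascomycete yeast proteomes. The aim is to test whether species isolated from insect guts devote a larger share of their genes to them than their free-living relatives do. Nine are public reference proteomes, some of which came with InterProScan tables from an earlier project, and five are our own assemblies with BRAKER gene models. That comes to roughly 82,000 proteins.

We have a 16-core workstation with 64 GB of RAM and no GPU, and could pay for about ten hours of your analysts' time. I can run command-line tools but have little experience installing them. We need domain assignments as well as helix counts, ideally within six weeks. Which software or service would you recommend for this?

I would run InterProScan on your workstation for domains, with Phobius enabled for helices and signal peptides. Phobius needs no GPU and helps avoid counting secreted proteins as membrane proteins. It requires a separate download, free for academic use. Expect a few days of computing at most.

Spend about four analyst hours on installation and a test proteome, two on a batch script and summary table, and four on the statistics. If installation stalls, Galaxy Europe offers InterProScan. DeepTMHMM is generally more accurate for topology, but at this scale is best run on a rented GPU.

Rerun all 14 proteomes with identical versions and settings, since the old tables could introduce artificial differences. Disable the precalculated lookup with -dp, because sequences identical to UniProt entries may receive stored results that omit licensed helix predictors, undercounting membrane proteins in your references. Not every version need be affected, so check in the test run that a few known membrane proteins from UniProt show the same helices as in Phobius run directly.

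Keep one protein per gene and strip the terminal asterisks from BRAKER sequences, which InterProScan rejects. Check BUSCO completeness too. If your five assemblies are mostly the gut isolates, annotation method could mimic your effect, so reannotate a few references with BRAKER to measure that bias.

Calculate the share of genes with at least one helix, excluding signal peptides, and repeat with at least two as a robustness check. Compare lifestyles by phylogenetic regression, using a tree from the BUSCO genes, because your power depends largely on how often gut association arose independently.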